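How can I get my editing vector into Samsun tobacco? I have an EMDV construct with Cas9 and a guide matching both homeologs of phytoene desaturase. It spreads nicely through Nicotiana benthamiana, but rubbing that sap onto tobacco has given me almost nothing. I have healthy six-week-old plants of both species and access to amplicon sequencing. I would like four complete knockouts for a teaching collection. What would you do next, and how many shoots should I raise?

Graft N. benthamiana onto the tobacco, let the union heal, and inoculate the top. **Tobacco should be the rootstock.** Putting it on top sounds better, since a growing shoot imports phloem sap, but expect only about a third as much editing that way. Rootstocks probably become more thoroughly infected. The support for this is slim, so add a few reversed grafts if you want to check it with your guide.

Do all of this in insect-proof containment.

1. Pair plants six to eight weeks old by stem width. Cut off the tobacco tip, sparing several leaves and their buds, and split the stem about 1 cm.
2. Insert a wedge-cut N. benthamiana shoot and wrap the joint.
3. Give the grafts seven days at 27°C and 80% humidity in continuous light, then move them to 25°C with 16-hour days.
4. Rub fresh sap from vector-infected N. benthamiana on two scion leaves, and rinse.
5. Leave the tobacco side shoots on. Symptoms should appear in the scion in about two weeks and in the tobacco two weeks after that.
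6. About a week later, pick young, symptomatic tobacco leaves. Sequence each homeolog and rank leaves by indel reads divided by total reads.
7. Put sterilized discs of the best leaves on Murashige and Skoog medium with 1 mg/L benzylaminopurine, without selection, for four to six weeks. Root shoots without hormone for about three weeks.
8. Genotype all target copies, even in green plants, and run RT-PCR for the virus.

**Don't size the culture directly from the leaf percentage.** The share of edited shoots will be only about half that figure, apparently because uninfected cells regenerate better. Full knockouts are scarcer, as few as one in seven even from well-edited leaves. You would need 4 × 7 = 28 shoots on average, so raise about 45.

Albino knockouts must stay in culture. For seed, self the green edited plants, including infected ones, and confirm inheritance and virus loss in their offspring.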